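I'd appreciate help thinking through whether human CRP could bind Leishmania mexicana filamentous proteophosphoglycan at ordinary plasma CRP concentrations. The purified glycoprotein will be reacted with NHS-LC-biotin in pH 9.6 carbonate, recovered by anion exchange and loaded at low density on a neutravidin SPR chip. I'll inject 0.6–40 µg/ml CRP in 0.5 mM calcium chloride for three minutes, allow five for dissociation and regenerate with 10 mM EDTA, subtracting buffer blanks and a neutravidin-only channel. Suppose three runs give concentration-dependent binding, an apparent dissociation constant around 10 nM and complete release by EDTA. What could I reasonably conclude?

The comparison starts with units. For a pentamer of about 115 kDa, 0.6–40 µg/ml CRP is roughly 5–350 nM, and 10 nM is about 1.2 µg/ml. Healthy plasma commonly contains around 0.5–3 µg/ml, so the lowest injections directly test the relevant range. Free calcium in plasma, about 1.2 mM, is more than the assay supplies and should support binding.

One concern is avidity. CRP has five binding sites and the proteophosphoglycan carries many repeats, so even a sparse surface permits multivalent attachment and rebinding within one filament. The affinity of a single site could be much weaker than 10 nM. However, native CRP meeting a native filament has the same advantage, so this limits the meaning of the constant without undermining the biological inference.

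Another is that the preparation of the chip creates the binding. The reference channel accounts for neutravidin and the matrix, while biotinylation mainly modifies protein amines and adds nothing resembling a CRP ligand. The phosphoglycan linkages are chiefly acid-labile and should largely survive brief exposure to pH 9.6. Complete EDTA release also fits CRP's calcium-dependent recognition better than nonspecific deposition. Assigning that recognition to this particular glycoprotein does rest on its stated purity, including separation from the phosphoglycan-bearing secreted acid phosphatase if the source is culture supernatant.

The reasonable conclusion is that CRP binds the purified material reversibly, in a calcium-dependent manner, and tightly enough for substantial binding at ordinary plasma concentrations, without an acute-phase rise. A simple binding curve suggests roughly 30–70% of maximal binding over 0.5–3 µg/ml. The 10 nM value should be reported as an apparent, multivalent constant per pentamer. Occupancy in whole plasma and any consequences for complement activation would need separate measurements.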